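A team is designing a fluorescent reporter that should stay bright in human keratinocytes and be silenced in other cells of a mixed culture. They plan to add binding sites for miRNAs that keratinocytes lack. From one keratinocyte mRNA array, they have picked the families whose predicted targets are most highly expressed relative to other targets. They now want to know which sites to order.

The sites were chosen from high target expression within a single profile, yet the design depends on those miRNAs really being scarce.

**Are these sites safer than sites for families with unshifted targets?**

There is no good reason to think so. The two groups have no detectable difference in miRNA abundance, though a small one remains possible. Highly expressed target sets commonly have longer 3′UTRs with less GC, so they may stand out for reasons unrelated to relief from repression.

**What can the array contribute to the design?**

It can flag sites to avoid. Run a one-sided rank sum test asking whether each family's expressed conserved targets lie below all expressed predicted targets. A downward shift suggests an abundant miRNA that could dim the reporter.

**How should the team make the final choice?**

They should consider raised and unshifted families equally, then measure candidates directly in keratinocytes and the other cells. Some abundant miRNAs leave no mRNA signature, so they should also compare the finished reporter with a control carrying mutated sites.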